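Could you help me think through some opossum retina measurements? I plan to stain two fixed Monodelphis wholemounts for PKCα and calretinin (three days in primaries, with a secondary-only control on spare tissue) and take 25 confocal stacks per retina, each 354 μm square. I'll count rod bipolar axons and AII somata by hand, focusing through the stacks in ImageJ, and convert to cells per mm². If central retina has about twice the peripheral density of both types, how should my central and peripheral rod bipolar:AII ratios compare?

The two ratios should be about the same. Doubling both densities cancels out, so if the periphery has R rod bipolar cells per AII cell, the centre has 2R per two AII cells, which is still R.

Hand counting involves some judgement, but to create a regional difference you would have to miss one cell type disproportionately in one region. That is unlikely to amount to much here, because PKCα-labelled axons and AII somata are discrete profiles that you can follow through focus, even where they are more crowded. Any consistent undercount would shift both ratios equally. Each field covers about 0.125 mm², and that area also cancels when you divide the counts.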